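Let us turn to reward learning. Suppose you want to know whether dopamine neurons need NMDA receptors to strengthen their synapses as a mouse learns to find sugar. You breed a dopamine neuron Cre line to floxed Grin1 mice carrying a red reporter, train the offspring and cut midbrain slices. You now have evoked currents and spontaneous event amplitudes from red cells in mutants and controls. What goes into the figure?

Before averaging anything, ask which cells lost the current. Red tells you that Cre recombined the reporter, and Grin1 is a separate locus. In hippocampal neurogliaform cells, Nkx2.1-Cre removes nearly all synaptic NMDA current. Give the same allele to Htr3A-Cre, and only about a quarter of red cells are null, while half keep NMDA/AMPA ratios above 1. Waiting from the first week to the third doesn't help. Those estimates are thinly supported and cannot predict your driver, so measure its penetrance yourself.

For each cell, with inhibition blocked, take the AMPA peak at −70 mV. Then block AMPA receptors and take the NMDA peak at +50 mV, leaving the stimulus alone. Divide the second by the first. Look at the raw NMDA current too, because AMPA strengthening also lowers this ratio.

Draw a line at the bottom of the range for matched, equally trained controls, and plot event amplitude against ratio. Mutant cells above your line become controls from the very same slice. Average them in, and you could lose half your effect.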